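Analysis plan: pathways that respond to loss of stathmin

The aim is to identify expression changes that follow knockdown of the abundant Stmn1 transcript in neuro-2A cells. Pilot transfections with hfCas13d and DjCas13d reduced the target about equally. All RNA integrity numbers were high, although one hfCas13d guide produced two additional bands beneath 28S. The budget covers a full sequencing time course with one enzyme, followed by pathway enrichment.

Enzyme selection will come first, because collateral cleavage would enter the enrichment results as apparent stathmin biology. Neither rRNA bands nor integrity numbers will rank or exclude an enzyme. DjCas13d can alter hundreds of genes with its rRNA intact, and hfCas13d can fragment rRNA while altering far fewer.

Both enzymes will be placed in one backbone carrying untargeted mCherry, with matching spacers and their own direct repeats. Four replicates will receive each targeting or non-targeting construct. At 48 hours, we will measure knockdown and fixed-exposure fluorescence. Retention is the background-subtracted targeting signal divided by the same enzyme's non-targeting signal. At comparable knockdown, the enzyme nearest one will advance, with the difference assessed by the enzyme-by-guide interaction in a two-way ANOVA. A shared-tag blot of control wells will check for unequal expression.

Evidence for this reporter is limited to overexpressed targets. Before the time course, we will therefore confirm the choice by triplicate RNA-seq against each enzyme's own control, counting genes changed at least 1.4-fold in either direction at adjusted p below 0.1.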